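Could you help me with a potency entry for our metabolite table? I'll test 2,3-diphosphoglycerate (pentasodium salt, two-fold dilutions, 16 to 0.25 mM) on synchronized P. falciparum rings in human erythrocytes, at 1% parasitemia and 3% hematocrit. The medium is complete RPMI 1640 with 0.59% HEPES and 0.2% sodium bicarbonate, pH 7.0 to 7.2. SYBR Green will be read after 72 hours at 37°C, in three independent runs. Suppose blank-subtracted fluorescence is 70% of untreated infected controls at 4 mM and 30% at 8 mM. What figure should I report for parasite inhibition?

A red cell entering the 8 mM well meets about 40 mM extra sodium and, at most, roughly 50 mOsm of extra solute. It loses water within seconds and settles at a slightly smaller volume. Osmotic lysis would require substantial swelling or far harsher hypertonicity. Its pH should also change little, because the pentasodium salt is already neutralized and the medium contains about 25 mM HEPES plus bicarbonate. Host lysis is therefore an unlikely explanation for the decline between 4 and 8 mM. Dehydration could impair growth more at 16 mM, but that well does not set the midpoint.

The ring inside experiences the compound largely through its host, since such a highly charged molecule crosses the red cell membrane poorly. Outside, diphosphoglycerate binds some of the medium's magnesium and calcium, each present at roughly 0.4 mM. This could contribute to slower growth or poorer invasion. It limits claims about a direct parasite target, but leaves intact the measurement of how much added compound halves growth.

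Over about 48 hours, unaffected rings mature, replicate their DNA and reinvade. By 72 hours, their progeny are around the trophozoite stage, while arrested or delayed parasites contain less DNA. Mature red cells contribute essentially none, so the blank-subtracted signal is a reasonable measure of parasite growth, although it cannot distinguish killing from delay.

The readings correspond to 30% inhibition at 4 mM and 70% at 8 mM. Interpolation on a logarithmic concentration scale puts 50% at the square root of 4 × 8, or 5.7 mM. The entry should be an IC50 of approximately 5.7 mM for growth inhibition by externally added pentasodium 2,3-diphosphoglycerate in a 72-hour SYBR Green assay, with the final value and uncertainty taken from full curve fits of the three runs.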